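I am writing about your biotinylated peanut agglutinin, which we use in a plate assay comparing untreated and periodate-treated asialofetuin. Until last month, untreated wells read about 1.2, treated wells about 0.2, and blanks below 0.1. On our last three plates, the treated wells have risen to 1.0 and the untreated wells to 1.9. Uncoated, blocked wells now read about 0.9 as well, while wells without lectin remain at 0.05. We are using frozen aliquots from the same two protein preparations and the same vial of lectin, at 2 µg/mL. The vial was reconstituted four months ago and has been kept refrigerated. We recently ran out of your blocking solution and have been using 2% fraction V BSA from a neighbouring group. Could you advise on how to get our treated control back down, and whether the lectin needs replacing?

The replacement BSA is the likely cause, and your lectin probably doesn't need replacing. Fraction V can contain glycoproteins that bind lectins. All your wells containing lectin have risen by about 0.8, while the gap between untreated and treated wells has barely changed (1.0 before, 0.9 now). Both the lectin and the periodate treatment therefore appear to be working, and the low reading without lectin clears the detection reagents.

Please return to the original blocking solution, or another carbohydrate-free blocker, and remove the BSA from your diluents too. You can confirm the cause on one plate by comparing blockers across uncoated, treated and untreated wells, with and without 200 mM galactose added to the lectin 30 minutes beforehand. While awaiting supplies, 0.5% polyvinyl alcohol or buffer with 0.1% Tween 20 is a reasonable comparison.

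- If only the BSA blanks are high and galactose lowers them, the lectin is binding sugars in the BSA.
- If only the BSA blanks are high despite galactose, the binding is nonspecific, but changing blocker should still fix it.
- If blanks stay high even with the original blocker, the lectin may have aggregated. Spin it at 10,000 × g for five minutes and test the supernatant at 0.5 to 2 µg/mL in fresh buffer, replacing the vial only if that fails.

With the original blocker, I would expect your treated wells to return to about 0.2.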